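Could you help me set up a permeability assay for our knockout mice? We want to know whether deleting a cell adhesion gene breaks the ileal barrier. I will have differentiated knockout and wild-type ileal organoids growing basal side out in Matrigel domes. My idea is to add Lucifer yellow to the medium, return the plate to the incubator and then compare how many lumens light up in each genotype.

The standard score treats every lit lumen as a leak, which fails if healthy organoids take up the dye. Differentiated basal-out human jejunal enteroids in suspension do just that, and hold it behind working junctions. Results are mixed across labs, and the effect isn't established for mouse ileum or Matrigel, so test your wild type first.

1. Incubate with 100 µM Lucifer yellow for 30 minutes at 37°C.
2. Wash three times with calcium-containing, dye-free medium, because leftover dye could keep entering and mask a leak.
3. Count the bright lumens, keep them warm, and measure them against nearby background 30, 60 and 90 minutes after adding dye.
4. Compare them with a second loaded dome given 2 mM EDTA for 30 minutes.
5. If many are dark, leave another dome in dye and image it before and after EDTA.

If wild-type lumens fill only after EDTA, use your planned count. If they load and stay bright until EDTA empties them, compare the genotypes by retention, and limit your conclusion to gross defects.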